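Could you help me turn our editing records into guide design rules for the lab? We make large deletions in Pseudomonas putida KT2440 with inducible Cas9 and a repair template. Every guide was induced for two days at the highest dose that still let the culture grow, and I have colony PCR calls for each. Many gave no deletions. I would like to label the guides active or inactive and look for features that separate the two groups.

Retest the negatives before assigning labels, because long, mild induction can make usable guides look inactive. Your dose reflects what cells tolerate continuously, but they can survive several times more briefly.

Grow each strain uninduced, wash, and induce for one generation at about five times the growth-arresting concentration, staying below what the Cas9-free parent tolerates. Recover on inducer-free plates and genotype. Evidence for this pulse is limited, so run your old condition alongside it. Build your rules from the retested frequencies, recording zero among n colonies as below about 3/n under that induction.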